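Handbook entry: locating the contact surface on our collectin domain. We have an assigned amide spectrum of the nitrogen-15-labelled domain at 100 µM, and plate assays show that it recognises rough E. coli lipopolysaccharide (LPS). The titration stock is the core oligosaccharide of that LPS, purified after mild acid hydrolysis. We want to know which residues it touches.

1. Titrate the stock directly in molar equivalents, because it dissolves freely. Intact rough LPS can disperse so poorly that binders look inactive, which makes smooth LPS the better starting ligand for lipid A sites. Here, lipid A has been removed, so that problem is absent.
2. Record a spectrum after each addition, matching buffers because pH changes also move peaks.
3. Calculate √(ΔδH² + (0.14ΔδN)²) to combine both dimensions.
4. Map shifts exceeding twice their standard deviation onto the structure, because a real site should form a cluster.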